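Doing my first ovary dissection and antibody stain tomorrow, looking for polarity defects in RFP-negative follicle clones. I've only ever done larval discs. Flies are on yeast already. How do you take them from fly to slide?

Treat them much like discs, but gently, because damaged cells can look healthy yet lose RFP and polarity proteins, mimicking your phenotype. In PBS, hold a female's thorax, pull off the abdominal tip and ease out the ovaries. Collect five to ten pairs and comb the ovarioles apart with needles. Pipette only after fixing, with 1000 µl tips.

Fix in 4% formaldehyde for 20 minutes, rocking. Wash three times for ten minutes in PBS with 0.2% Triton, block in 5% serum for an hour, and add primary overnight at 4°C. Wash, give two hours in secondary with DAPI, and wash again. Keep red free and avoid methanol, which kills RFP fluorescence.

Separate the ovarioles in mountant and remove mature eggs, which prop up the coverslip. Score polarity in mid-chamber sections against RFP-positive neighbours. Look for brighter twin spots (polar and stalk cells are always bright), and skip patches with tears, residual RFP, condensed DNA or dimmed adjacent nurse cells. Process RFP flies lacking FLP alongside to check for false clones.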